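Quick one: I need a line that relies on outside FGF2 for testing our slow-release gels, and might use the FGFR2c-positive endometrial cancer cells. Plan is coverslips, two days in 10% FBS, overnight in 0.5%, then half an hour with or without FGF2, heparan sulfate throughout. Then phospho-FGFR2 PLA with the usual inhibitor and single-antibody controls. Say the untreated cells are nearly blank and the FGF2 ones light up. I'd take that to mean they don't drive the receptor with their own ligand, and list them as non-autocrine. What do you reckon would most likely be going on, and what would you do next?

What would that result show? The receptor responds to added FGF2, and it is quiet after a night in low serum. Could the assay be misleading? The bright stimulated cells and the planned controls make technical failure unlikely. Heparan sulfate is present throughout, so a missing cofactor is unlikely too.

Does quiet after starvation mean quiet during growth? That is the step I doubt. Starvation is meant to remove outside growth factors, but it can also reduce the cells' own supply. Labs' results are mixed here, with some FGF loops surviving starvation. FGF2 expression responds to serum in many cell types. Changing the medium also discards soluble ligand built up over two days. The protocol could therefore switch off an autocrine loop before you look for it. The receptor would still light up when given FGF2.

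Is a loop plausible in these cells? I think so. FGFR2c is the mesenchymal splice form, and it binds FGF2 and several other FGFs that carcinoma cells can make. Would an overnight incubation restore the ligand? Only if production and release continued in 0.5% serum, and this design never tests that.

My best guess is that these cells do stimulate their own receptor in full serum, and starvation has hidden it. I am only moderately sure of that. I am confident the blank alone cannot justify calling them non-autocrine.

I would hold that label and repeat the PLA on unstarved cells in 10% FBS. Use the density and duration planned for the gel tests, with no added FGF2 and no late medium change. Keep the inhibitor control, and add an FGF2 knockdown arm to separate their own FGF2 from other ligands. If basal signal appears and falls with knockdown, choose another line. If they stay blank and still respond to FGF2, they are a reasonable reporter for your gels.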